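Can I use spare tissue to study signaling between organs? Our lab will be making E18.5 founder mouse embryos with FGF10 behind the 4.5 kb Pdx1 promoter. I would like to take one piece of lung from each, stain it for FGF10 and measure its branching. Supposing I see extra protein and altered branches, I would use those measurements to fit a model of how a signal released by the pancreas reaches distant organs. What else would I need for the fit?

You need to know where the protein is made. Your model assumes the lung only receives it, but this construct is expressed in lung itself. Expect enlarged, malformed lungs in something like half of your founders. Attributing that to delivery from the pancreas would build local production into your transport estimate.

Here is how I would collect the data.

1. Stay with E18.5, or use E14.5 for an earlier view. Don't wait for pups, because some die around birth.

2. Ask for the entire lung of every founder, along with samples of pancreas, stomach and duodenum. Take the same tissues from nontransgenic littermates, which are your negatives.

3. Separate and label the lobes. At E18.5, score each for enlargement and widely spaced terminal branches. Sometimes only one is affected, so your single piece could give a different answer depending on where you cut.

4. Run transgene-specific RT-PCR on part of each lobe, with no-RT controls. Lung makes its own FGF10, so ordinary Fgf10 primers won't answer the question.

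5. Use the remainder for in situ hybridization against the transgene, sampling several depths. The brightest cells occur alone or in small clusters and are easily missed. RNA identifies the producers, whereas your antibody also sees protein that has spread.

6. Get enough founders. The chance of at least one affected animal is 1 − (1 − p)^n, which comes to about 97% for five at p = 0.5.

It will be tempting to rescue the model by fitting only lobes with no transgene signal. However, a blank at E18.5 doesn't tell you what that lobe produced or received while it was branching earlier, and a neighboring lobe could be a source. For the same reason, normal-looking transgenic lobes can't define zero exposure.

Use these embryos to study how lung responds to locally expressed FGF10, and drop the fit that treats pancreas as the sole source.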